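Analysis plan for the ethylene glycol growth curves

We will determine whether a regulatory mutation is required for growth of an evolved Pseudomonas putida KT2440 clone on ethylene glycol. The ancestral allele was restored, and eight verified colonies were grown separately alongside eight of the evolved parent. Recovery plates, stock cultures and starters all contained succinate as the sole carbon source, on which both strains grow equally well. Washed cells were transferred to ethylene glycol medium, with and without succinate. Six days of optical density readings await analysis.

We will analyze the existing curves as a direct comparison between the revertant and its parent.

Such a comparison can mislead when starters contain the test substrate along with a rescuing supplement. Cells that regain use of the substrate can then multiply in advance and make a required allele appear dispensable. Here the revertants first met ethylene glycol in the assay, and the evolved allele gives no advantage on succinate. That enrichment is therefore absent, and no change of medium or repeat experiment is called for.

We will subtract blanks, plot every culture, and record lag and final density. Growth rate will be the slope of ln(OD600) against time during exponential growth, with each colony counted as one replicate.

We will regard the mutation as required if the parent grows consistently while revertants grow only with succinate. Uniform revertant growth without new mutations will indicate that it is dispensable. As usual, we will sequence the whole restored gene from any revertant that grows on ethylene glycol alone before interpreting its curve.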